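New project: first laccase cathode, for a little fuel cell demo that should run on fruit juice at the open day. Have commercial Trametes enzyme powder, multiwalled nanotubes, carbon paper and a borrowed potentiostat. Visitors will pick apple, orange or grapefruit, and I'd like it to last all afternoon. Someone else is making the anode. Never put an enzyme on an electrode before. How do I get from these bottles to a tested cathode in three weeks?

Adsorb the laccase onto nanotube-coated carbon paper. It suits acidic juice and can accept electrons directly from nanotubes.

In week one, sonicate nanotubes at 2 to 5 mg/mL in isopropanol, handling the powder in a suitable enclosure. Dry successive coats onto 1 cm² of paper to about 1 mg. Dissolve enzyme at 10 to 20 mg/mL in pH 5 acetate, spin out solids, and check that it turns ABTS green. Prewet the electrode with dilute ethanol, rinse, add 50 µL enzyme and refrigerate overnight in a humid box.

Rinse, then scan in acetate from +0.8 to +0.1 V versus Ag/AgCl at 5 mV/s, keeping the clip dry. Look for reduction starting near +0.6 V that grows with air and disappears under nitrogen. Tens to hundreds of µA/cm² is respectable. If it's weak, add 0.2 mM ABTS. A big increase means poor wiring, so try anthracene-modified nanotubes.

In week two, hold a fresh cathode at +0.3 V for four hours in each juice, then rescan in acetate. Acid that an enzyme tolerates in solution can sometimes inactivate it permanently on carbon, so one juice could spoil the cathode for the rest. If recovery is much worse than after four hours in acetate, adjust that juice towards pH 5 and retest. Strain out pulp and avoid added vitamin C, which oxidises at the cathode and cancels current. Citrus contains plenty naturally, so apple may win, and aerating beforehand helps.

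Use week three to test with the anode and make six spares, stored damp and cold. On the day, keep the cathode near the surface for oxygen, rinse between juices and allow no tasting.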